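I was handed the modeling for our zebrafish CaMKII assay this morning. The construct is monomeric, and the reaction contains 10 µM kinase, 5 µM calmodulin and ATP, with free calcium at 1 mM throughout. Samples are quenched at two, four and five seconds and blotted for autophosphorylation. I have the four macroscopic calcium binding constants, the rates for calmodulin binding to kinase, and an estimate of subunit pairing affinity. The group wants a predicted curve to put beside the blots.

My first thought is to calculate fully loaded calmodulin (CaM4) at equilibrium. That can overpredict phosphorylation a hundredfold in models where calcium is limiting, below roughly 50 µM, and the readout comes within seconds. Ions are then spread over partly filled molecules, and I would need to follow each lobe kinetically.

Our free calcium, however, stays at 1 mM. That is sustained and saturating, and even the slower C-lobe fills far ahead of the first quench. An N-lobe that loses an ion refills almost immediately. Essentially all the calmodulin will be CaM4, so I lose very little by ignoring the other forms. I will use the ordinary calculation.

First, I will evaluate the Adair-Klotz equation. With free calcium x and stepwise association constants K1 through K4, the fully loaded fraction is K1K2K3K4x⁴/(1 + K1x + K1K2x² + K1K2K3x³ + K1K2K3K4x⁴). It should be close to one, and I will check my units if it is not.

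Second, I will multiply that fraction by 5 µM to get the available CaM4.

Third, I will let CaM4 bind kinase using the supplied rates. Their concentrations are similar, so I must conserve both proteins. No more than half the kinase can be occupied at once.

Fourth, I will let occupied subunits pair and phosphorylate at about 1 per second within a pair. I will integrate to five seconds and extract the three sampling times.

Fifth, I will repeat the run across plausible pairing affinities, since that input is only an estimate, and draw the spread as a band around the curve.

Finally, I will overlay the calibrated blot values. If they disagree, I will look at pairing, the catalytic rate and the active fraction of our preparation. Nothing about this mixture calls for a more elaborate loading model.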